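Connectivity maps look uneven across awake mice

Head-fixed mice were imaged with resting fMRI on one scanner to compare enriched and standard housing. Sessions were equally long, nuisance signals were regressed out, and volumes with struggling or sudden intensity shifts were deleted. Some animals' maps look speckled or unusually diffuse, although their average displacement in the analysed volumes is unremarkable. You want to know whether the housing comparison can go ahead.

**Possible cause:** Those mice may have lost many more volumes. Deleting a struggle also erases it from the motion average, so a motion check can pass while connectivity still varies with the amount deleted.

**Diagnosis:** List each animal's deleted count and retained fraction alongside its mean displacement. With equal sessions, count and fraction give the same test. Correlate each measure with every connection across mice, then repeat with the values randomly reassigned. Calculate the area common to the real and reassigned correlation densities. Investigate any measure that does not exceed 95%.

**Remedy:** Review the denoising first. Remove damaged or unregistrable scans and extreme animals, meaning retention below Q1 − 3 × IQR or motion above Q3 + 3 × IQR, where Q1 and Q3 are quartiles and IQR is their difference. Repeat every check. For a remaining failure, remove the worst-retained mice one by one, but change the cleaning if many would go.

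**Caution:** The cutoff is a convention borrowed from human imaging, so inspect the distributions yourself. Decide exclusions before comparing housing, and report both sets of overlaps.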